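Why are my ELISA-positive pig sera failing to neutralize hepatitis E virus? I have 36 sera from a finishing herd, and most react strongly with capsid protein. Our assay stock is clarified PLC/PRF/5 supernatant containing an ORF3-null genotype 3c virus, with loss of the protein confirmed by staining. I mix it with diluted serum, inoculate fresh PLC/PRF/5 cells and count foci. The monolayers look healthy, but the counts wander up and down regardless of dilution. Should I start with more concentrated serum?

Strip the virus with detergent first. ORF3 normally drives envelopment, so it is natural to expect a naked mutant. However, PLC/PRF/5 cells release it at nearly wild-type RNA levels, still wrapped in a membrane that hides the capsid. Even a potent serum can look negative, and pelleting will not remove that membrane.

1. Add 100 µL of 10% (w/v) sodium deoxycholate in water to 900 µL of clarified supernatant, giving 1%. Prepare a mock aliquot with water.
2. Incubate both for 2 hours at 37°C.
3. Spin in 50 kDa polyethersulfone ultrafiltration units at about 3,300 × g for 10 minutes. Keep the retained virus.
4. Put identically processed virus-free medium on your cells. If it harms them, add buffer exchanges.
5. Titrate the processed stocks in focus-forming units. RNA copies mislead because the mutant needs roughly five times more per focus than wild type.
6. Mix a fixed dose with fourfold serum dilutions, piloting about 100 focus-forming units and 1 hour at 37°C. Inoculate, count foci and report the reciprocal dilution giving 50% neutralization.

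Before using more herd samples, run known positive and negative sera against both preparations. A dose response that appears only after detergent indicates shielding. If infection remains scattered across the positive serum's dilutions, suspect leftover envelope.

To confirm stripping, spin both preparations on 10–60% iodixanol gradients at 255,000 × g for 4 hours at 4°C, then measure viral RNA in each fraction. Expect the peak to move from about 1.17 to 1.24 g/mL, although the shift matters more than the exact values. Omit detergent only if untreated virus is already dense and equally neutralizable.

The evidence covers little strain diversity, so these controls are worth running on your own stock. Your final titers will describe anti-capsid activity, without establishing that the pigs are protected against circulating enveloped virus.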